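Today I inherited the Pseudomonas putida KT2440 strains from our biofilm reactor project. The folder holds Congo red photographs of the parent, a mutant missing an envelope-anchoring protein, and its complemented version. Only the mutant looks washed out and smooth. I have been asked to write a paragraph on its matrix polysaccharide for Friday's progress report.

I need plating efficiencies first: colonies per mL with Congo red divided by colonies per mL without, from triplicate dilutions of each strain. A fragile envelope can make normal staining doses inhibitory, and sparse growth looks pale. Complementation would cure that too.

I'll also run separate trypan blue and calcofluor white plates, verifying even growth and poor staining of a polysaccharide-negative control. If the mutant survives worse but stains normally there, I'll write "dye sensitive, no detectable polysaccharide defect." Until then, my paragraph describes the photographs and leaves the cause open.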